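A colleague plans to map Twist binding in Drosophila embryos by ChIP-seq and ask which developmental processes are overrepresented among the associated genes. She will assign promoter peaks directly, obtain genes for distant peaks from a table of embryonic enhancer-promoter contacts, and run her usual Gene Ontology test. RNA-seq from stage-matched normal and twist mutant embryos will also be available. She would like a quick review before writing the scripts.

Most people would begin as she does, letting distant peaks without a contact drop out, and perhaps widening enhancers to catch a few more. Both habits fall short in Poly-Enrich GO analysis of transcription factors in human cell lines. There, maps gain significantly over nearest-gene assignment only when leftover peaks go to the nearest gene, and adding 1 kb extension to that fallback is damaging far more often than helpful.

She should provisionally keep enhancer edges unchanged, use contacts first, and allocate all remaining peaks by nearest start site, without calling those genes verified targets.

Can she count on this in flies? She cannot, because transfer to other species or enrichment tests has yet to be shown. She should run a few peak sets four ways: contacts only, contacts with the fallback, contacts with a shuffled fallback, and nearest gene only. Her RNA-seq provides the yardstick.

An equally good shuffle would make the extra terms suspect, and equally good results from contacts alone would let her drop unlinked peaks. If the true fallback comes out ahead, she should adopt it.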